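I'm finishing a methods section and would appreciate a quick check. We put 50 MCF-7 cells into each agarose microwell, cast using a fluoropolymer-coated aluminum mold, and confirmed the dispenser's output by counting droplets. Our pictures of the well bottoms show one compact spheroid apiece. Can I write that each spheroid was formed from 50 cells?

People usually equate cells dispensed with cells incorporated, but that gives only a ceiling. Removing even a coated mold can scar non-adhesive agarose enough to trap a tenth to half of the cells, most for days. The remainder still compact normally.

That range is poorly established, so check your own wells. At your starting time, image several per casting batch from rim to floor, and subtract cells outside the aggregate from those delivered. Report both numbers. Otherwise, write, "We seeded 50 cells per well; incorporation was not measured."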